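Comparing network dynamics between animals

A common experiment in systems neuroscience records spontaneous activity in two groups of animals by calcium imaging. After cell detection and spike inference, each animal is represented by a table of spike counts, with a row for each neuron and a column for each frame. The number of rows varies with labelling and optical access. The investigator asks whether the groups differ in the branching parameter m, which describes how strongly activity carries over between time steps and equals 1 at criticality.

The usual approach applies multistep regression to every available neuron, trusting its invariance to subsampling. The flaw is that this invariance assumes spikes are lost at random. A microscope observes a fixed set of cells and pools their spikes over each frame. Together these features depress the estimate, so the less thoroughly recorded group can appear further from criticality.

Begin with the basic fit. Let A(t) be the summed spike count, and let r_k be the slope of A(t+k) regressed on A(t). Fit r_k = b·m^k over a shared lag range several autocorrelation times long. For frame interval Δt, that time is τ = −Δt/ln(m).

Next, fit a line and an exponential with an offset. A recording is rejected as nonstationary if the line outperforms the plain exponential, the offset removes more than half the squared residual, or the gap between the two τ values exceeds twice the smaller. A nonsignificant mean r_k alone does not disqualify a clearly decaying curve.

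The decisive step is to plot m against neuron count for each animal, using many random subsets at several sizes. Expect severe underestimation below about 100 neurons, although this figure comes from a single model. Very near criticality the bias can be negligible, and entirely flat curves need no matching.

Otherwise, choose one count on the plateau while blind to group, provisionally 125 or more. Set aside animals with fewer cells and report them by group. A tiny common count is a poor alternative, since the error depends on the true m too. Average repeated draws to obtain one value per animal, and regard it as a probable lower bound, especially where curves still rise. For unequal frame intervals, compare τ or use m_ref = m^(Δt_ref/Δt).

Finally, confirm that time shuffling reduces the slopes to about zero. Because matching is a reasoned but untested precaution, check the group difference at other counts, including a lower one that restores the omitted animals.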